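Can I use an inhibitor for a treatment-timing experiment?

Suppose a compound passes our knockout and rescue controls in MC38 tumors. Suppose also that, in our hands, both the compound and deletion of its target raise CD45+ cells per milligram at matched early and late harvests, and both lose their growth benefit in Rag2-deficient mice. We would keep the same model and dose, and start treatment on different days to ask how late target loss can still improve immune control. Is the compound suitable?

Yes, on those facts it is.

Substituting a drug goes wrong when similar growth curves and target controls are taken as proof of similar immunity. Acriflavine in Lewis lung carcinoma is the cautionary example. It slows tumors about as much as Ago2 deletion, but it lowers infiltration where deletion raises it, and it remains effective without adaptive immunity. That outcome isn't uniform across labs, which is why each group should check its own drug and model.

Your description already includes that check. Leukocyte density rises under both interventions, and both need a host with T and B cells. Because you are keeping the model and dose, the evidence applies to the experiment you propose, and repeating the validation would use mice for little gain.

Run an ordinary timing study. Randomize tumor-bearing animals to the start dates, give each schedule a matching vehicle group, and record tumor size at the first dose. Then compare growth and your immune readouts within each schedule. Go ahead with the compound.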